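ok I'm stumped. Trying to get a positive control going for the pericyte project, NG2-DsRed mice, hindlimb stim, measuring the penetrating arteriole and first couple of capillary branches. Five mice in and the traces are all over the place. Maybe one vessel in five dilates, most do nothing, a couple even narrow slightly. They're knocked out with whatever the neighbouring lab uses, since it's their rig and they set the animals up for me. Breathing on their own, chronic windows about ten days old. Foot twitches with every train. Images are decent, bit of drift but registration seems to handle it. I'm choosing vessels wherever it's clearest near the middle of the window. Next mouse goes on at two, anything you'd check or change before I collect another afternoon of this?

I'd suspect the anaesthetic first, then location.

1. Ask exactly what they give, including premedication. Isoflurane at 1.5 to 2% predilates vessels and blunts responses, and chlorprothixene can suppress dilation even while neurons respond. That varies between preparations, so test it today: if approved, use about 1% isoflurane alone, allow 20 minutes to settle, and keep the mouse at 37°C without gasping.

2. Map before choosing vessels, using green reflectance or a quick arteriole survey. Contralateral hindlimb cortex is roughly 0.5 to 1 mm behind bregma and 1.5 to 2 mm lateral. Narrowing could mean you're in the surround.

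3. Get one arteriole dilating repeatably before trying capillaries. Start around 0.5 to 1 mA, 5 Hz, for 5 seconds, a minute apart. Isoflurane can delay the peak.

If nothing responds, try brief 5% CO2. Dilation points to location or stimulus. Otherwise, suspect the drugs, depth or an inflamed window, and retry at three weeks.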